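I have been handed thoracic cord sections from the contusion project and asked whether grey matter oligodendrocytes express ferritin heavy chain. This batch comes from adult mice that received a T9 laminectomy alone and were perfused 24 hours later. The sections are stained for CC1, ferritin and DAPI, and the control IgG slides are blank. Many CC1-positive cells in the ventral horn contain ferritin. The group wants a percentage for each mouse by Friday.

My first question is whether CC1 identifies the right cells in this tissue. By a day after a mouse cord is contused, grey matter neurons near the lesion can become CC1-positive. A neuronal protein can then look as though it has been induced in oligodendrocytes, and blank IgG slides would not reveal the mistake. In that tissue I would need NeuN and a nuclear lineage marker such as SOX10 before naming the cells.

These mice, though, had only a laminectomy. Their cords were never struck, so they are shams. The neuronal labelling follows injury, and CC1 remains usable in sham grey matter. I can score the slides as they are.

I will outline the grey matter at matched levels, set the thresholds against the controls, and count CC1-positive cell bodies that contain a DAPI-stained nucleus. For each mouse, I will divide the number that also contain ferritin by the total and multiply by 100. On Friday I will report those values as the percentage of mature grey matter oligodendrocytes expressing ferritin heavy chain.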